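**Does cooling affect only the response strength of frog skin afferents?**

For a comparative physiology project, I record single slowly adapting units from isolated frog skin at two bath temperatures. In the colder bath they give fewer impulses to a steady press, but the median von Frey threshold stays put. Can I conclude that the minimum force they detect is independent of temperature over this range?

**Best answer**

Tied medians arise easily because each unit is assigned the weakest filament that excites it, and the filament below may exert only half that force. Cooling could move thresholds considerably within that interval.

Use a probe under force feedback to increase the load continuously, and note the force when the first impulse appears. Start at 0 to 100 mN over 10 seconds, adapt this to frog skin, and match tip and speed between temperatures. Claim independence only if the difference's confidence interval excludes a biologically relevant change. Ramps' greater sensitivity is inferred rather than established, so try both tools on your units.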